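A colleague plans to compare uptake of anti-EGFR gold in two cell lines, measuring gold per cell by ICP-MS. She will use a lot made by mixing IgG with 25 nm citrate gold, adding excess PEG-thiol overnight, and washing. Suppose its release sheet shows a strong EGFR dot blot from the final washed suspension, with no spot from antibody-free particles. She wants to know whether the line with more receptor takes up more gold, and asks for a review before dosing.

A hasty review would reject this lot on its recipe alone, and would discard working particles. The recipe does resemble one that fails. Unmodified antibody added to citrate gold can be undetectable once the particles have been backfilled with excess PEG-thiol and washed, even though the antibody went on first. An uptake experiment would then be testing little more than PEG-coated gold. The remedy in that event is a sulfur-terminated PEG linker, which keeps about half the added antibody attached.

Results differ between labs, however, so each lab should check whether its own finished conjugate binds antigen. Her release sheet supplies exactly that check. The sample comes from the final suspension, after both backfill and wash, and it binds EGFR strongly. The blank control shows that the spot is not just gold sticking to the membrane or the antigen.

Remaking the lot with a linker would cost time and antibody to obtain binding she already has. She should dose both cell lines with this lot as planned.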